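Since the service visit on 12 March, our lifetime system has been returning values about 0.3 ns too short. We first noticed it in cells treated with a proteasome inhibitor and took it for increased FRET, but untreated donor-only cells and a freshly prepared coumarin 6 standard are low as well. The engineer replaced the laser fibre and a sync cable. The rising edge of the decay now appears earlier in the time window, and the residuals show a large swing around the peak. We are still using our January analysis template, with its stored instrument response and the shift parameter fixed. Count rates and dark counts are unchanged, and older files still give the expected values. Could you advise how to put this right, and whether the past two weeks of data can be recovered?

Your stored instrument response is almost certainly out of date. The new fibre and sync cable changed the relative timing of signal and sync, and with the shift fixed, the fit compensates by shortening the lifetime. The past two weeks should be recoverable, provided you saved the raw decays.

First check that the whole rising edge sits inside the time window, with some baseline before it. Before adjusting anything, record a new response and a coumarin 6 decay, since you need both at the present settings for the recovery. Fluorescein quenched with saturated potassium iodide works well through your usual green filter. Alternatively, use dilute Ludox with the emission filter removed and the laser heavily attenuated.

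Load that response into a new template and fit the coumarin with the shift free. In ethanol, expect a single exponential near 2.5 ns with flat residuals. Then refit the affected files, checking that donor-only cells return to their earlier value on each day. Reassess the proteasome inhibitor effect only against refitted controls from the same session.

For a quick test today, free the shift with the January response. If that restores both lifetime and residuals, the change is essentially a timing offset. If even a fresh response fits poorly, look for broadening, a second peak or drift, and ask the engineer to check the fibre coupling, connectors and sync threshold.

Should the rising edge be clipped, adjust the delay for future work and record the response again. Clipped files can often be rescued by tail fitting, although short components and their amplitudes will be less reliable. Keep the January template for older data, and run coumarin at the start of each session.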